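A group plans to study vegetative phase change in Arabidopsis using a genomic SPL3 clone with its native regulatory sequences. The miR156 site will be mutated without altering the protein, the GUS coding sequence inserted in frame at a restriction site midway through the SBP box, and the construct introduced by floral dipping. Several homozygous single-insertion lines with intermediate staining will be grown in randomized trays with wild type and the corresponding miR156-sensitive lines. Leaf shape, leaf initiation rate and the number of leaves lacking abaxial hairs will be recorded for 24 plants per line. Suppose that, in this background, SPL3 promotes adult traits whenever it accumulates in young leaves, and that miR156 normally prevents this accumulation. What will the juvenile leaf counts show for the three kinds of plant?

The GUS insertion lies in the middle of the SBP box, which encodes the DNA-binding domain of SPL3. This compact domain folds around two zinc ions and has a nuclear localization signal near its end. Keeping the insertion in frame allows translation, but it places an enzyme of roughly 68 kDa between the two halves of a domain only about 76 amino acids long. The fusion is very unlikely to bind DNA or activate SPL3 targets.

That matters because the expected phenotype requires active SPL3. Mutating the miR156 site should release the transcript from repression, so the resistant lines should stain in young, early leaves where the sensitive lines stain weakly or not at all, provided that GUS remains active in the fusion. Staining, however, shows only that the fusion protein accumulates. Choosing intermediate expressers and single insertions cannot restore its function.

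All three kinds of plant also retain their own SPL3 gene and its relatives under normal miR156 control. A fusion that cannot bind DNA has no obvious way to interfere with them, and moderate expression of the sensitive transcript is unlikely to divert enough miR156 to matter.

The number of leaves lacking abaxial hairs should therefore be about the same in wild type, the miR156-sensitive lines and the miR156-resistant lines, apart from ordinary variation between lines. Leaf shape and initiation rate should also be similar. This would not be evidence against a role for SPL3 in phase change, since no extra functional SPL3 has been supplied.

To test that role, the group should use resistant and sensitive constructs with an intact coding sequence, either untagged or with a terminal tag shown to preserve activity. The resistant lines should then make fewer juvenile leaves, while the sensitive lines remain close to wild type.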